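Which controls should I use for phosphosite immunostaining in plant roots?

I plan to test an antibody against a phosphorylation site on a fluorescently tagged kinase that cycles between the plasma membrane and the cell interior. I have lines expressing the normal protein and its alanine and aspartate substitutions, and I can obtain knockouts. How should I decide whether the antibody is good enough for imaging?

Don't make the decision rest on untreated wild type staining and both mutants staying dark. That test fails for the phospho-S310/S311 antibody in Arabidopsis roots overexpressing YFP–D6PK. Wild type is unstained at the plasma membrane, the aspartate mimic stains there, and wild type stains internally once brefeldin A (BFA) is applied.

Your kinase may behave differently, but if its cycling is BFA-sensitive, start here:

1. Compare 30 minutes in 10 µM BFA with a mock treatment, and measure colocalization between antibody and tag.
2. Apply the same BFA treatment to a knockout that also lacks any relatives carrying the epitope.
3. Run wild-type, phosphatase-treated, alanine and aspartate proteins on one blot. If your antibody recognizes the mimic, staining that line demonstrates detection, not phosphorylation. If it ignores the mimic, that line can be a negative control.

Untreated wild type is still a sensible positive for a stably phosphorylated protein. If yours is blank at the membrane, keep the antibody as long as the blot shows phosphate dependence and BFA produces tag-matched internal staining with no gain in the knockout.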